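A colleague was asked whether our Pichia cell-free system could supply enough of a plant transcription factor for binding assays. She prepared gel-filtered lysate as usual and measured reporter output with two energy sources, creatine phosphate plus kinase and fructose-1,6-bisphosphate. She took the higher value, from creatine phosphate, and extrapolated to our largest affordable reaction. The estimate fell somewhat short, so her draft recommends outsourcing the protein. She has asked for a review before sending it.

The extrapolation assumes she has found our best reaction, but one promising option is missing: fructose-1,6-bisphosphate (FBP) in unfiltered lysate. Gel filtration probably removes small compounds that glycolysis needs to use FBP. Creatine phosphate, arriving with its own kinase, escapes that handicap. Omitting filtration can reverse their positions, with FBP yielding something like double its rival. A gain could change her recommendation, so I suggest these revisions.

Above all, she should prepare lysate afresh and keep most of it off the column. Washed cells go into 30 mM HEPES at pH 7.4, 100 mM potassium acetate, 2 mM DTT and protease inhibitors, at 1 mL per gram. Two chilled 15-second beatings with 0.5 mm zirconia beads are a starting point, followed by a five-minute 1,500 g spin and a ten-minute 8,000 g spin. Filtered and unfiltered portions should then each receive both sources in separate reactions, at 20 mM with 35% lysate, sharing one reporter and including no-template controls.

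Topping up her existing lysate with cofactors would be an unreliable shortcut, since nobody knows exactly what is lost. Even in crude lysate, additions need testing, as NAD can suppress yield. She should cover all eight with-or-without mixtures of 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate in triplicate, retaining only what helps.

Next comes a central composite design spanning FBP, magnesium, buffer, nucleotides and potassium, with squared and pairwise terms to capture curvature and interactions. She can build it around 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other NTPs and 0.1 mM amino acids. Creatine phosphate needs separate tuning, which might narrow the gap.

Because the expected benefit is only lightly supported, she should check lack of fit and predicted R², then reproduce the yields in independent preparations. If crude lysate with FBP does as well or better, she should recalculate from that. Should the binding assays require lysate desalted beforehand, her creatine phosphate choice stands.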